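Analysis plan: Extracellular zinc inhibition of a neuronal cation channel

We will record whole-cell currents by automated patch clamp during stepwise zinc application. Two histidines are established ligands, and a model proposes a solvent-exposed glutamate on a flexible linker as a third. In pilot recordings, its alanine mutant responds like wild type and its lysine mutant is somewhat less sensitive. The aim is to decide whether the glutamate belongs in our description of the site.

The alanine result will carry the most weight among the mutants. Counting any shifted curve as support would risk a false assignment, because lysine can act at long range, cysteine can form a new contact, and an IC50 is not a binding constant.

1. We will locate the glutamate and alternative candidates in models of each channel state, noting their domain and access to water.

2. We will compare alanine with lysine, cysteine and aspartate, which probe charge, altered coordination and length. Only constructs with adequate surface expression and current will be interpreted.

3. We will apply submicromolar to millimolar zinc. Every run will include wild type and a mutant lacking an essential histidine, which defines background inhibition.

4. We will compare a one-component fit with I/I0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). I/I0 is current relative to the zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Both K1 and f will be reported, since potency can fall as inhibition deepens. Single-component curves will be compared with background to distinguish a lost site from complete inhibition through it.

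5. If alanine again has no effect, we will reopen the model, mutate the alternatives and seek a zinc-bound structure. Simulations will first run without imposed zinc bonds, and stability will not count as proof.

6. In that event, we will report the side chain as unnecessary for inhibition and its contact as doubtful, even if lysine or cysteine gives modest shifts. If no substitution has an effect, the case for dropping it will be stronger.

Some sites keep binding zinc after losing a ligand, and evidence from other laboratories is mixed. We will therefore check our reading against residue-to-zinc distances in any available structures, noting which state each captures.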